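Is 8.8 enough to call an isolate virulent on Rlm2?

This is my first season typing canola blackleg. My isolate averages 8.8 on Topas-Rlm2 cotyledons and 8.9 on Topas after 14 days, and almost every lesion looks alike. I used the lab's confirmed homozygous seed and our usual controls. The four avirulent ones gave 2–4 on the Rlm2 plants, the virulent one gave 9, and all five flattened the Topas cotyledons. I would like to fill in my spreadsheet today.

The usual shortcut is to call anything over about 6 virulent, and its flaw is that a weakly expressing host background can let some avirulent isolates score that high too. On a weak or uncalibrated line, you would therefore retest with the gene in a strong background, even if one control had passed.

Your Topas line, though, clearly resisted four different avirulent controls, so it is expressing Rlm2 well. Your isolate damages it as badly as the parent. Put "virulent on Rlm2" in the spreadsheet, as no extra host is needed.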